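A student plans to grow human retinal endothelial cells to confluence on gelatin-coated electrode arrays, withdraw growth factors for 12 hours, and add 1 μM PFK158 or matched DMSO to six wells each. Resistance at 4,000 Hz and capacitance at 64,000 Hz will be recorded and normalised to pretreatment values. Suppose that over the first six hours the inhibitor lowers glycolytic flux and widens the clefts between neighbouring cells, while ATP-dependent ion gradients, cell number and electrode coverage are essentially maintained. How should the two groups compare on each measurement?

The two frequencies probe different current paths. At 4,000 Hz, cell membranes impede current strongly, so much of it passes beneath the cells and through the clefts between them. Widening those clefts lowers resistance. At 64,000 Hz, much more current couples across the membranes, and capacitance mainly reports how much electrode is covered, rising as bare surface is exposed.

Cell death could also lower resistance, which is worth considering when inhibiting glycolysis in cells that rely heavily on it and have been deprived of growth factors. To explain a substantial drop, though, cells would have to lose membrane integrity, retract or detach, and capacitance would generally rise as well. You have specified that ion gradients, cell number and coverage are maintained, so death is not a credible explanation in this window. Drift from starvation, DMSO or the disturbance of dosing is shared by the controls. If the clefts did not change, the resistance traces should therefore run together.

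Over the six hours, the PFK158 wells should show lower normalised resistance than the DMSO wells, which should stay near 1 apart from a brief dosing transient and modest drift. Normalised capacitance should remain near 1 in both groups, with little or no difference between them. The size of the resistance drop depends on how far the clefts widen, but the pattern indicates a leakier paracellular barrier in a living monolayer that still covers the electrode.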